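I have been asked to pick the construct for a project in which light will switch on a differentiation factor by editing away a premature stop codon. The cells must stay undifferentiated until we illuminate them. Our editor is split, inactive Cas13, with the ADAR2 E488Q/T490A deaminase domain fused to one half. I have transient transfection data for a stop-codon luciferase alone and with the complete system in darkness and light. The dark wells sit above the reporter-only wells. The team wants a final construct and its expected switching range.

A hasty recommendation would quote light over reporter alone, which overstates the range, and promise to clear the dark signal with a shorter guide. We could then end up with cells that differentiate unprompted. Light controls only recruitment, and the deaminase is always active. When overexpressed, a hyperactive version can repair a stop codon without any guide, presumably by acting on folded parts of the transcript. The guide usually adds little. E488Q/T490A tends to raise both induced editing and leak, so I cannot count on T490A to keep it quiet.

Here is what I need to do.

1. I will measure reporter alone (R), reporter plus the deaminase-bearing half without guide (A), that mixture plus targeting guide (G), and the complete system in darkness (D) and light (L). I will match deaminase expression and normalize to a control luciferase on the reporter plasmid.
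2. I will read A−R as guide-independent editing, G−A as the guide's contribution, and D−G as dark reassembly. These are approximate because the parts interact.
3. I will repeat G with a non-targeting guide, and repeat A with the deaminase on an unrelated protein to see whether Cas13 is dispensable.
4. If (A−R)/(D−R) is large, I will compare wild-type and hyperactive deaminases and take the best L/D that still edits enough. This is probably the decision that matters most. Lower expression may help but needs testing. A substantial G−A would justify guide redesign, and a substantial D−G would justify another split site or dimerizer.
5. I will then tile spacer lengths and mismatch positions in both light and darkness, keeping 50-nucleotide spacers because they can outperform shorter ones.
6. I will confirm by sequencing RT-PCR products, dividing the guanosine peak by the summed adenosine and guanosine peaks.

The range I report will be L/D. The expectation that the deaminase dominates rests on transient overexpression with one reporter, so I will repeat the measurements on the differentiation factor transcript before we commit.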